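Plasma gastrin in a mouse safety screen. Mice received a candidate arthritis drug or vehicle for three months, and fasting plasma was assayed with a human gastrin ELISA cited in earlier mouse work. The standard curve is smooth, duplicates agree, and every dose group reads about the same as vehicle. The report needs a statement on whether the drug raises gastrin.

Reporting "no effect" could hide a real rise. A human kit can miss established mouse hypergastrinaemia despite its citations. Evidence for this is limited to one ELISA, so test yours.

Run identically handled plasma from several mice known to have high gastrin, such as acid-deficient mutants, beside matched normal controls. Keep spike and dilution checks, although neither proves recognition of mouse gastrin. Interpret the dose groups only if the controls separate by roughly the expected amount. Otherwise, record the run as uninformative and retest unthawed aliquots with a mouse-validated radioimmunoassay.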